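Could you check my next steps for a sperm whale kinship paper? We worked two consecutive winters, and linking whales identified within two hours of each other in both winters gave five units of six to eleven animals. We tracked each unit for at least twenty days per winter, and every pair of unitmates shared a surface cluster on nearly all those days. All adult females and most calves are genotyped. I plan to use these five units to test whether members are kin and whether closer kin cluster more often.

Use the five units as they are. The linking rule causes trouble when links pile up over a long record and join sets that often lived apart, as with a gradual merger or loosely connected matrilines. Your unitmates were all together almost daily throughout both winters, so there is no such history to untangle. You can go straight to the kinship tests.

1. Estimate pairwise relatedness from the genotypes. Build a matching matrix containing one for pairs in the same unit and zero for all other pairs.

2. Correlate the two matrices. Obtain a null distribution by repeatedly shuffling whale identities in one matrix, moving rows and columns together. This is necessary because pairs that share a whale are not independent. Report mean relatedness within and between units alongside the test.

3. Measure companionship inside each unit with the "both identified" index. Divide the number of periods in which a pair shared a coordinated cluster, within about 40 metres, by the number in which both whales were identified. Leave the value missing when the denominator is zero. All five units qualify, since every adult female is genotyped.

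4. Leave out pairs consisting of a mother and her dependent calf, because dependence alone makes these close relatives close companions. Keep each calf's pairings with other whales.

5. Test association against relatedness by permuting identities within each unit, once with two-hour periods and once with daily periods. Your daily values will all be near one, so the shorter periods are more likely to reveal preferences.

6. Identify genetic mother-offspring clusters to describe the family structure of each unit and help interpret any correlation.

Give the number of sampled whales beside each result. Your smallest units offer little power, so a nonsignificant result there does not show that kinship is irrelevant. State that your conclusions describe these two winters.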